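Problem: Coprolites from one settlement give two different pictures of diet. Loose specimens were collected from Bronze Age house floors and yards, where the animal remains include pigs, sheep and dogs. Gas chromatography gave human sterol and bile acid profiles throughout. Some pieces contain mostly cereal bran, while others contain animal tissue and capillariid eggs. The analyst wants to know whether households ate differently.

Test host DNA in both groups, including the bran-rich pieces. An apparent difference between households could be a difference between people and dogs, which human-type lipids do not rule out. Evidence on this mismatch is too sparse to give an error rate.

1. Bead beat about 0.25 g of interior material for 15 minutes, then digest with proteinase K overnight at 35°C.
2. Spin in binding buffer at 4°C for 6–24 hours until clear, and purify on silica.
3. Generate roughly 2–4 million shotgun reads. Deduplicate those of at least 24 bases and assign them by lowest common ancestor against a broad database containing human, dog and livestock genomes.
4. Tabulate dog and human counts and dog/(dog + human). Lacking a validated cutoff, use blanks, soil and securely identified coprolites as benchmarks.
5. Check for short fragments with terminal C-to-T changes, and consider dog consumption or later contamination.

Compare households using only confirmed human pieces. Flag dog-dominated ones as possibly canine, noting the conflicting lipids. Label those without usable DNA "human-like lipid profile, producer unconfirmed."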